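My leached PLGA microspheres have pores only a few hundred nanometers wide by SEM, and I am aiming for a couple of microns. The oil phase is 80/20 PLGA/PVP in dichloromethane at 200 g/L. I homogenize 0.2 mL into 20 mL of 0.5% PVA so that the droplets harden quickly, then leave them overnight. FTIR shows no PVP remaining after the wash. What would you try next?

Pores in this system are largest within a narrow band of oil-to-water ratios, about 2–2.5% v/v, which lies above dichloromethane's solubility of roughly 1–1.5%. Aiming for quick hardening has put you at 1%, where submicron pores are expected.

Double the oil to 0.4 mL and hold everything else constant. Do not keep adding more, because by 0.6 mL the pores tend to shrink or disappear. The band is not widely validated, so bracket it with 0.3, 0.4, 0.5 and 0.6 mL, and compare several spheres from each under SEM.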